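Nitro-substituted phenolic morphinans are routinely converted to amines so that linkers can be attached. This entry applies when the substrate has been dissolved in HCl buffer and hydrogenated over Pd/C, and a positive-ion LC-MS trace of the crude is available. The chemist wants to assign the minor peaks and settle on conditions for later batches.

1. Check the amine's [M+H]⁺ plus 33.96 before assuming over-reduction, because HCl can supply chlorine even under hydrogen, probably to the phenol ring.
2. Confirm a coeluting peak two units higher and one-third as intense, which indicates one chlorine.
3. Measure the level in each crude, since the evidence is qualitative and limited to one substrate.
4. Remove any chlorinated amine, because it can also couple.
5. Hydrogenate later batches as the free base with acetic acid replacing HCl, so that neither salt nor acid supplies chloride.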